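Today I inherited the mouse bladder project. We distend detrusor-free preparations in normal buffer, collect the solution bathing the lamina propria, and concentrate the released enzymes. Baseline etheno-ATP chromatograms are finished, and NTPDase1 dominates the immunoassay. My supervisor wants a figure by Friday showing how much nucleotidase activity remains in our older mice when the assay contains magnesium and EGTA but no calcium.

A single "activity remaining" bar won't do. Although NTPDase1 accepts either cation, this mixture can consume ATP faster without calcium while ceasing to consume ADP, which then accumulates. Not every lab agrees, so I'll verify it in our animals.

I need two panels, one starting from etheno-ATP and one from etheno-ADP, each at 2 µM. Both will compare hour-long curves in normal and magnesium-EGTA buffer after equal washes. Unchanged AMP production from ATP won't reassure me, because ENPP enzymes could bypass ADP altogether.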